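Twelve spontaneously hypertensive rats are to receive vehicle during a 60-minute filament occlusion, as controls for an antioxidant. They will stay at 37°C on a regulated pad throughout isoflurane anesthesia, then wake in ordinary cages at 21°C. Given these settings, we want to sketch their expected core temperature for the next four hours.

Thermoregulation can stay impaired after isoflurane clears. Temperature follows heat produced minus heat lost, and anesthesia lowers production while raising loss. Remove the compensating pad, and expect 37 − 2.5 ≈ 34.5°C about 45 minutes after waking, even with vehicle. Add no fever by default, since even warmed rats of this strain run only about 37–38°C after occlusion. Sketch that dip, slightly shallower for the group mean, then recovery over a few hours. The dip is extrapolated from rats without stroke, so check it with implanted loggers reading every five minutes.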